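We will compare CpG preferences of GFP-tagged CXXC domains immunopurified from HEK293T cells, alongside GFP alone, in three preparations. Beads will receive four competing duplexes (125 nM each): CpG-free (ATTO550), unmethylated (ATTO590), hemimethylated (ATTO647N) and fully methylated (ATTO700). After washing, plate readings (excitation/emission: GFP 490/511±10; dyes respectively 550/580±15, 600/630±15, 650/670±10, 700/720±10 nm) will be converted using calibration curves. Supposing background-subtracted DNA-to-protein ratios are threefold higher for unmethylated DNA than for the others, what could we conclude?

With five fluorophores in a well, I first wonder about spillover, since single-dye standards lack the neighbours present on the beads. But the excitation bands are about 50 nm apart, and a dye must pass both the wrong excitation and the wrong emission window. I would expect leakage of roughly a few percent, perhaps ten for the worst pair. Inflating ATTO590 threefold would require its neighbours to contribute twice its own signal, which is implausible at comparable brightness.

What else differs? Each methylation state has its own dye, and the calibration curves correct for brightness but not for stickiness or quenching on beads. GFP alone accounts for sticking to beads and tag, while any error in measuring GFP cancels because all four duplexes share that denominator. A dye effect specific to the CXXC domain would not cancel, but it would have to favour ATTO590 threefold over three different dyes. That seems unlikely, although a dye swap would check it directly.

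I would conclude that these immunopurified domains preferentially bind unmethylated CpG DNA, and that methylating even one strand reduces binding to about the CpG-free level. The threefold figure describes relative retention after competition and washing, so I would not quote it as a ratio of dissociation constants.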